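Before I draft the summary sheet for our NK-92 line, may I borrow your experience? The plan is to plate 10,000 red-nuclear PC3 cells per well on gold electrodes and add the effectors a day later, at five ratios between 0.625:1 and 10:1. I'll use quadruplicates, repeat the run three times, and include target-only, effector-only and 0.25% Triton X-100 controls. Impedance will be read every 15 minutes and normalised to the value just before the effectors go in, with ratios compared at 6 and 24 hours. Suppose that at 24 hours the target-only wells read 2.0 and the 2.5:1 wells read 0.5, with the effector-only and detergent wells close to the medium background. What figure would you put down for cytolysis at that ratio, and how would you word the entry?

Let's check what differs between the wells besides killing. Normalising removes seeding differences, but any effector signal would appear only in the treated wells and wouldn't cancel. Here the effector-only wells are near background, as are the lysed targets, so we need essentially no correction.

Next, impedance reflects spreading and attachment as well as number, and attacked cells can round up before dying. To explain this result without much killing, the PC3 would have to remain alive yet lose most of their electrode contact for a day. That is unlikely with cytotoxic NK-92, although rounding matters more at six hours. The red nuclei allow a cross-check if we can image the wells.

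Finally, the controls doubled their signal, so our comparison includes growth that the lost cells would have contributed. That is conventional, and the fall to half the starting signal shows that growth arrest alone cannot explain it.

We calculate 100 × (2.0 − 0.5)/2.0 and put down 75%. The entry could read: "NK-92 produced 75% cytolysis of PC3 at an effector-to-target ratio of 2.5:1 after 24 hours, measured by impedance relative to time-matched target-only wells (normalised cell index 0.5 versus 2.0). Effector-only and Triton controls were near background."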